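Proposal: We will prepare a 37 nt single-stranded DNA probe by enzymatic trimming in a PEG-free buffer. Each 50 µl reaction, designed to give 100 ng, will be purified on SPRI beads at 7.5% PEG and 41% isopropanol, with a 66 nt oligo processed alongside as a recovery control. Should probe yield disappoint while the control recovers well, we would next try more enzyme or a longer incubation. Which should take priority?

Review: This contingency judges a reaction by what survives purification, and vouches for the purification with a different molecule. A selective step can retain the control faithfully while rejecting the target. In flies lacking parkin, mitochondrial isolation misses most of a damage signal, probably because the damaged organelles separate into the waste. Good recovery of a standard mitochondrial marker offers no assurance about them.

The 66-mer gives equally little assurance. It binds almost completely under the proposed conditions, whereas nearly nine-tenths of a 37-mer is lost. A perfect reaction would yield about 11 ng, and the enzyme would be blamed.

I would change the binding mixture before either option. A 37-mer needs about 48% isopropanol for half recovery and 51% for roughly 80%. Specify 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol per reaction, measured carefully. Replace the control with a known amount of synthetic 37-mer, and determine its recovery by fluorometry at 48%, 51% and 54%, keeping PEG at 7.5%.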